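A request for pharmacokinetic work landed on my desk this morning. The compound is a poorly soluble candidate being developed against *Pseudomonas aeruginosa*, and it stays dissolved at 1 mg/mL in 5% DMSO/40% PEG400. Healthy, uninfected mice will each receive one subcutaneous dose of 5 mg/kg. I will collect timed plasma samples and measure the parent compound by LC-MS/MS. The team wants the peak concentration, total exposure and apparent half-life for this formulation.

This solvent mixture would worry me in an efficacy experiment. It can suppress *Pseudomonas* and reduce inflammation by itself, so infected controls improve and a drug's benefit becomes hard to see. That problem requires a readout the solvents can improve, such as bacterial burden, cytokines or gut leakage.

These mice have no infection, and I am measuring drug concentration by mass spectrometry. There is no disease for the vehicle to relieve and no treatment effect for it to hide. I can use the formulation as requested, without bacterial growth curves or an infected pilot.

The dosing volume is 5 mg/kg divided by 1 mg/mL, which gives 5 mL/kg, or 125 µL for a 25 g mouse. I will confirm the concentration of the dosing solution, sample across absorption and elimination, and run plasma calibration standards with the usual matrix checks. I will read the peak from the profile, calculate the area by the trapezoidal rule, and divide ln 2 by the terminal rate constant for the half-life, reporting the formulation alongside them.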